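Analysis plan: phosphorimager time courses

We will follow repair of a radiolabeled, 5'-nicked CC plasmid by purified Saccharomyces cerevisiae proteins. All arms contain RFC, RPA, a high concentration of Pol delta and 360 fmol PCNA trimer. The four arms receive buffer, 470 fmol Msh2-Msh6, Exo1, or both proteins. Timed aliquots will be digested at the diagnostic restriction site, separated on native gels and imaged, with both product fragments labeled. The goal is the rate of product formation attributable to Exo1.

The usual approach subtracts the polymerase-only curve from every other curve, which wrongly assumes that Pol delta displaces strands equally in all arms. Msh2-Msh6 blocks displacement through its interaction with PCNA, independently of mispair binding. Subtraction would therefore give negative values in the Msh2-Msh6 arm and too low a rate in the complete arm.

Our molar ratio of Msh2-Msh6 to PCNA trimer is 470/360, about 1.3. We accordingly expect accumulation in the buffer arm, a nearly flat curve with Msh2-Msh6, and renewed accumulation when Exo1 is also present.

At each time, we will calculate the fraction of DNA cut with both proteins minus the fraction cut with Msh2-Msh6 only, then fit the early linear portion. We will repeat this for mature product alone. The slower, flap-bearing fragment that marks displacement will get its own quantification box, since its partner runs normally and cannot distinguish the two routes.

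Suppression may vary with conditions and incubation time, so a pilot will titrate Msh2-Msh6. A flat curve will be accepted as suppression if adding excess PCNA revives it.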